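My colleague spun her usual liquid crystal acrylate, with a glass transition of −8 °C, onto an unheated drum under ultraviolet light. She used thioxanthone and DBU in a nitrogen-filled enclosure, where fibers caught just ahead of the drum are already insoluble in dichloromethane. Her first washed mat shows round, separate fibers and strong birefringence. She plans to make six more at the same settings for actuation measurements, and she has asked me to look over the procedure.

Her procedure is sound, and she should keep the drum unheated.

Collection temperature deserves a second look when soft oligomers cure slowly in air. Oxygen holds back the polymerization, so the fibers land as liquids and can fuse or lose orientation before a network forms. In that setting, a collector near 50 °C can help, apparently by bringing gelation forward.

Her fibers cure under nitrogen and are insoluble before they reach the drum. They have already gelled, so there is no wait on the collector for heat to shorten. The appearance of the washed mat agrees with this. She can proceed in the ordinary way.

1. She should prepare each solution with the same oligomer batch, concentration and initiator loading, and protect it from light until use.

2. She should purge the enclosure as before and confirm that the oxygen reading has reached its usual level before starting the jet.

3. She should hold voltage, feed rate, distance, drum speed, light intensity and collection time constant, and record the drum temperature for each mat.

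4. She should wash every mat in dichloromethane and dry it fully, so that later measurements describe the crosslinked network.

5. She should inspect a piece by electron microscopy for fiber shape, and rotate another between crossed polarizers for alignment. Well-formed fibers do not guarantee oriented mesogens.

6. She should quantify orientation by X-ray scattering, and then cycle unloaded strips through the transition to the isotropic state. Contraction is the cool length minus the hot length, divided by the cool length. The strips should regain their length on cooling over repeated cycles.

She would need to revisit the drum temperature if she moved the process into air and began to see merged fibers or weak birefringence. For these six mats, no change is called for.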